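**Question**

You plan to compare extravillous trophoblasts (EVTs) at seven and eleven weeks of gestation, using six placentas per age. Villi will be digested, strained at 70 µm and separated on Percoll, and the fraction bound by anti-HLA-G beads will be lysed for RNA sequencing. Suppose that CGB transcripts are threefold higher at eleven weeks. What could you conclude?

**Model answer**

The design equates a cell type with whatever a single marker recovers from a mixed tissue. Markers often extend to populations that nobody checked, and a change in those populations then looks like a change in the intended one. In mouse distal colon, for example, the lining carries the neutrophil marker Ly6G, so a treatment that preserves the lining can seem to attract neutrophils.

Here the additional population consists of syncytiotrophoblast fragments, which are rich in CGB RNA. They stain weakly for HLA-G and accompany EVTs through all three purification steps, perhaps partly by trapping. Older villi might simply yield more fragments. The result would show that the eluates differ, without establishing that EVTs increase CGB expression.

To make that claim, I would need to remove the fragments before lysis. I would examine every eluate with Hoechst, recording the proportion of multinucleated bodies, about 25–80 µm across, among several hundred objects. I would then separate them by micropipette from the smaller mononucleated EVTs, recount, and keep some as a reference. The cleaned cells should show high HLA-G and MMP2, with CGB far below that reference, before I compared ages.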